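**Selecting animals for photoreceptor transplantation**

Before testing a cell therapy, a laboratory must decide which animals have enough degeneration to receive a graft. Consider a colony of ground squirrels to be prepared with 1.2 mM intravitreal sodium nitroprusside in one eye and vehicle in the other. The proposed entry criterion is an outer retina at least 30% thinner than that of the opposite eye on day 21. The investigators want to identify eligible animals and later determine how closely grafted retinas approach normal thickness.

Eligibility scores of this kind come from dividing one eye's thickness by the other's, with the second standing in for healthy retina. Nitroprusside at damaging doses can thin both. A squirrel with severe bilateral degeneration could thus be rejected as a nonresponder, while a graft could appear to restore normal thickness merely by matching an injured eye.

Base both decisions on pre-injection measurements. Obtain volume scans of both eyes, register the day-21 scans to them, and calculate loss as 1 − current thickness/original thickness. Maintain a randomized group receiving only vehicle in both eyes. Subtract its mean loss from each candidate eye's loss, then apply the 30% threshold. Assess the opposite eyes identically, and map lesions with treatment concealed, since damage is uneven.

After transplantation, express thickness relative to that eye's original value. Use the vehicle-only animals to define normal, and separate lesioned, sham-grafted animals to judge benefit.

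Opposite-eye injury is not well characterized, so no fixed adjustment to the threshold can replace these measurements.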